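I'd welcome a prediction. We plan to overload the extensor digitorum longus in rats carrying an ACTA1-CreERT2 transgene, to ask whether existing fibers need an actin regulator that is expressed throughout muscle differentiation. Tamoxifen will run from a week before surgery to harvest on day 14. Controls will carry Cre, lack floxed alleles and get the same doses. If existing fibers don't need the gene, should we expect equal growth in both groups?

Many would ask about Cre or tamoxifen toxicity, but your controls share both exposures.

I'd look at how one promoter is being asked to identify a cell type in both another species and a disturbed tissue. Exclusivity often lapses when new cell states appear. In irradiated brain, dividing immune cells can stain for the myelin precursor marker NG2, and so swell the precursor count.

Your surgery activates satellite cells, whose progeny turn on ACTA1 as they differentiate. If they need your regulator to fuse, knockouts could grow less even though existing fibers can do without it.

In mice, the driver merits trust as fiber-specific only while satellite cells are quiescent, because dosing through overload appears to delete in their progeny, probably before fusion. Even mouse results are mixed, so in rats this is a suspicion to test by assaying recombination in sorted differentiating myogenic cells on days 3–7. For the main comparison, start with five daily doses ending two weeks before surgery, and give nothing further. Verify deletion in unoperated muscle, and measure expression restored by incoming nuclei with in situ hybridization.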